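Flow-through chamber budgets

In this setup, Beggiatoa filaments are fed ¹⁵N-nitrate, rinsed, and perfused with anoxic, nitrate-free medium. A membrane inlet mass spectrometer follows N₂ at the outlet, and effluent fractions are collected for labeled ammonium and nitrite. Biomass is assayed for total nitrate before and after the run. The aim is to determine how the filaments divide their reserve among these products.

The outlet signals come from vacuoles in which new tracer has mixed with older, unlabeled nitrate. Both are respired, so comparing exported ¹⁵N with total nitrate loss understates yields, twofold if the mixture is half labeled.

1. Set aside at least three portions of rinsed filaments as perfusion begins. Prior starvation does not guarantee that the vacuoles were empty.
2. Extract them by freeze-thaw cycling and determine f, the ratio of ¹⁵N-nitrate to total nitrate, corrected for carried-over liquid. This measurement matters most because it scales every yield.
3. Integrate flow × excess ¹⁵N concentration over time for each product, adding whatever remains in the chamber. Count mass 29 once and mass 30 twice, because the budget counts labeled atoms.
4. Divide each amount by f × the total reserve consumed, carrying through the error in f. This restores the unlabeled product.
5. Test the feed for nitrate, since uptake could shift f. If any is present, measure f repeatedly.
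6. Add the corrected yields before proposing another sink. A sum significantly above 100% calls for rechecking f and the assays.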